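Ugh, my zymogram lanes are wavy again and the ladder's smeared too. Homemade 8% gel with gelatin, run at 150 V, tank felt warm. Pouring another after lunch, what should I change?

Overheating is the likeliest culprit, given the warm tank. Run the next one at about 80 V through the stack and 100 V after that, with fresh, chilled running buffer and the outer chamber full. Put the tank in the cold room or on ice. Check the buffer dilution too, since an overly concentrated or pH-adjusted batch draws extra current and runs hot.

Since the ladder is also smeared, my next suspect is the gel rather than your samples. Dissolve the gelatin completely with gentle warming, cool it to room temperature, and mix it in evenly at 0.1% final. Use fresh 10% APS, overlay the resolving gel, and give it 45 to 60 minutes to set before adding the stack. Keep the leftover mix in a tube to confirm that it polymerises, and flush the wells before loading.

Ladders often look a little fuzzy in gelatin, so judge by the sample bands as well. If yours contains reducing agent, leave an empty lane beside it, because that can diffuse across and inhibit the MMPs.

Pour two gels so you have a spare. If the cold run still distorts every lane, remake the Tris buffers and try fresh acrylamide or a precast gel. If only the sample lanes stay wavy, load less or desalt them.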